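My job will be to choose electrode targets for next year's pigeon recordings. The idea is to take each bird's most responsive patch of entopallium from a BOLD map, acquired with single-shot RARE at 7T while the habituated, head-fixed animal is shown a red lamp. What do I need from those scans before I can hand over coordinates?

I need to know that the bird was looking. Pigeons left to view a lamp can appear to nod off, so I'll start with an eye camera. If mine do, I'll try sips, which hardly disturb the head or the images under these conditions. With ethics clearance, I'll remove water the night before, offer 0.2 ml at every illumination, and see whether the lids stay open. Regression can't separate coincident events, but I only need responsive tissue, so a mixed map will do. Coordinates from those sessions will go out marked "light plus water."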